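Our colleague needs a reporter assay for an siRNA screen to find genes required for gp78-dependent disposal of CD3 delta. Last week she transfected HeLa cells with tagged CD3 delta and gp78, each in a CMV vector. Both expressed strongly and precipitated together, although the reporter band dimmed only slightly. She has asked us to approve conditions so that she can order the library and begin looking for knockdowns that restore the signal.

Most people would add more gp78, but CMV-driven reporter may already be saturating the endogenous degradation machinery. That would leave little loss for any siRNA to reverse. Before ordering, she should put CD3 delta under a weaker promoter such as SFFV U3, find its lowest reliably quantified dose at constant total DNA, and only afterward tune gp78. Saturation is unproven for this pair, so she should check whether the surviving fraction falls with reporter expression, then screen where it flattens. CMV can stay if it already meets that condition.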